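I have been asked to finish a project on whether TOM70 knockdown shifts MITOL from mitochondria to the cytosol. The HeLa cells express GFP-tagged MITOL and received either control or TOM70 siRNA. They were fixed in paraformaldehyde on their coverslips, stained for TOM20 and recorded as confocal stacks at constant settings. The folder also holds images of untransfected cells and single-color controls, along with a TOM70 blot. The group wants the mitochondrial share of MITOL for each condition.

Cytosolic MITOL makes me ask how the sample was prepared. When cells are homogenized without detergent, a good deal of tagged MITOL can come off the mitochondria, possibly because p97 goes on extracting it in the lysate. For that kind of preparation I would put NMS-873 in the lysis buffer and run a vehicle control.

These cells, however, were fixed whole. There was never a homogenate in which the protein could be released, so the inhibitor has no role and ordinary image analysis will do.

1. I will confirm the knockdown on the TOM70 blot and hide the condition labels before choosing cells.
2. I will check the single-color controls for bleed-through and exclude saturated images.
3. I will outline each cell and subtract background, using the untransfected cells to estimate autofluorescence.
4. I will build a mitochondrial mask from the TOM20 channel with one thresholding rule, making sure that it follows the mitochondria in both conditions.
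5. For each cell, I will divide the summed GFP intensity inside the mask by the summed GFP intensity of the whole cell.
6. I will compare cells with similar total GFP, since expression level can affect targeting. I will also record how much of each cell the mask covers, because even a diffuse protein contributes some signal inside it.
7. I will average the cells within each independent transfection, restore the labels and compare conditions using those averages.

Before calling the signal outside the mask cytosolic, I will look at its pattern, since puncta could be other organelles. If the mitochondrial share falls and the GFP becomes evenly dispersed, I will report that the knockdown changes where tagged MITOL sits in the cell.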